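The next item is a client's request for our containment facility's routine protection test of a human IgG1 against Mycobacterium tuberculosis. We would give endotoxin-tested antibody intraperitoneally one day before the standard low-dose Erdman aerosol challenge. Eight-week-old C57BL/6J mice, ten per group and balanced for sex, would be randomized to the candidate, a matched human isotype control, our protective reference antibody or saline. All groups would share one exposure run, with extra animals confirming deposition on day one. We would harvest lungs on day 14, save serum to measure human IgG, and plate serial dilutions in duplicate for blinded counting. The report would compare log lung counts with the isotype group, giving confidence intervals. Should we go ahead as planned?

For a protective antibody to register here, it has to reach the lungs, persist and work with mouse immune cells. The species mismatch is our first thought, but human IgG1 engages mouse Fc gamma receptors well and is recycled by mouse FcRn. An intraperitoneal dose should be circulating by challenge and last through much of the following fortnight. Mouse antibodies against the human protein could hasten clearance late on, although that seems a modest risk over this interval, and the saved serum would reveal poor exposure.

Could day 14 be too early? It largely precedes effective T cell control in the lung, so we could miss a benefit that emerges later. However, an antibody given before challenge is being tested for effects on uptake and early growth, and lung counts should be comfortably measurable by then. Our protective reference also tells us directly whether this run can detect antibody protection. If it separates from the controls, a flat candidate result is informative about early protection in this model, and if it fails, a flat result is inconclusive.

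We also see little room for a false benefit. Endotoxin testing and the matched isotype address nonspecific stimulation, with saline showing whether the isotype has an effect of its own. A shared exposure, randomization and day-one counts cover the inoculum, while blinding protects the counting. Antibody-mediated clumping could lower colony counts in principle, but it is unlikely to matter much after two weeks of mostly intracellular growth followed by homogenization. Ten mice per group may leave a small effect unresolved, which the confidence intervals will make plain.

We should go ahead as planned. The existing controls cover the plausible failures, and nothing about this candidate justifies extra animals or procedures.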